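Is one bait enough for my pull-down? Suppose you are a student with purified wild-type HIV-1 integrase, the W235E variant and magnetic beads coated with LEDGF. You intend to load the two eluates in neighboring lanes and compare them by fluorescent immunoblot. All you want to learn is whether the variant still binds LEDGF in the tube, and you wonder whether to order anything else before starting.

Check what conclusion the blot has to support. A single bait causes trouble when LEDGF stands in for integrase's other partners, typically in an argument that a mutant has lost only RNA binding and that RNA therefore explains a particle defect. Changes in the C-terminal domain can remove binding to TAR RNA and to the host protein INI1 together while leaving LEDGF binding intact. W235E behaves this way, so that argument would require a direct INI1 test.

Your conclusion is about LEDGF, and LEDGF is on the beads. The answer does not depend on what else the variant binds.

Use equal amounts of the two integrases, at a concentration that does not saturate the bait. Include uncoated beads to measure sticking, wash all samples alike, and load input lanes. Keep the bands within the detector's linear range, subtract the background, and compare bound fractions over three repeats. Expect W235E to bind well. Go ahead with the reagents you have, and describe the result as LEDGF binding in vitro.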